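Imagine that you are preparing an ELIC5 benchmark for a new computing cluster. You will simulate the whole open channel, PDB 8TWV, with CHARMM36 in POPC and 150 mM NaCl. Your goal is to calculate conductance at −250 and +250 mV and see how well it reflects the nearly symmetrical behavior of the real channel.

Question 1. Most people would first pin the backbone to the cryo-EM model to keep the pore open. What would that give?

It would give false rectification. Outward conductance would be accurate, but inward conductance would be about fourfold too small, an error arising in the extracellular domain.

Question 2. How should you prepare the channel instead?

Let it relax before fixing its shape. After 5 ns with the backbone at 5 kcal/mol/Å², release it over 20 ns and equilibrate for 25 ns. Run four replicates of roughly 1 µs without voltage or backbone restraints, tethering the agonist at 0.25 kcal/mol/Å². Choose at least two open frames after the RMSD settles at 500–600 ns. Restrain each at 5 kcal/mol/Å² for triplicate 150 ns runs at 0, ±100 and ±250 mV.

Question 3. What improves, and which model should you adopt?

Inward conductance recovers to about the recorded level, and the rectification ratio more than halves, although outward conductance overshoots by around 75%. Adopt the relaxed frames and list both conductances in the benchmark.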